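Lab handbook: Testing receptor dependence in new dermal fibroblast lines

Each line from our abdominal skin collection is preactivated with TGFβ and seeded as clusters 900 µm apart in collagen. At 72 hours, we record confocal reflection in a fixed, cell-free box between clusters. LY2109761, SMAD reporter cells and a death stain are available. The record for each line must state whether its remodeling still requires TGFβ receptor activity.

1. Measure reflection across threefold LY2109761 dilutions from 20 to 0.25 µM with TGFβ, because suppression near 2 µM can vanish at 20 µM.
2. Repeat without TGFβ, matching DMSO, because high doses can trigger remodeling themselves through MEK–ERK.
3. Reject doses where drug alone exceeds vehicle, even with silent SMAD and living cells, because both checks miss this stimulation.
4. Judge dependence at the lowest dose that suppresses SMAD and remodeling without raising phospho-ERK, since overdosing mimics independence.
5. Retitrate every line, because the turning point is poorly established.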